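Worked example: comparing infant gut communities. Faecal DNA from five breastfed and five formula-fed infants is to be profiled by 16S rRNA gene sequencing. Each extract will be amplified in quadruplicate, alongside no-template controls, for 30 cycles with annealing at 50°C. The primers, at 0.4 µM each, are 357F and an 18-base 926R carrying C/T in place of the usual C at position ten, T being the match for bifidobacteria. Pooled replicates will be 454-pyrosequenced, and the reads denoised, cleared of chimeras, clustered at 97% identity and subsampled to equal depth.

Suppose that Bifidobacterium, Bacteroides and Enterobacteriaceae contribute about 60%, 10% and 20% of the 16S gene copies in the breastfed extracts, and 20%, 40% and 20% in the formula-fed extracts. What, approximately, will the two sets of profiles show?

The first thing I would check is whether the primers treat your three groups evenly. A mismatch in the usual 926R could under-recover bifidobacteria and flatten the very difference you are looking for. Your C/T position supplies the matching base, however, and 357F suits all three groups. Only about half of the reverse primer pool carries each base at that position, but roughly 0.2 µM of each is still a large excess over template for most of the reaction. Annealing at 50°C is also permissive, so I would not expect much selection between them.

The other concern is that bifidobacterial DNA is GC-rich and might denature or amplify less efficiently, with small differences compounding over 30 cycles. To bring your 60% down to the formula-fed figure of 20%, it would have to be recovered about six times less well than everything else. That is unlikely for an amplicon of under 600 bases with matched primers. Any milder bias would also act on both sets of extracts and preserve the direction of the difference. For example, a 20% relative shortfall would give about 55% and 17%. Because your proportions are already gene copies in the extracts, lysis efficiency and operon number add no further distortion to this prediction.

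You should therefore see profiles close to the input. Breastfed samples will be dominated by Bifidobacterium at roughly 60% of reads, with about 10% Bacteroides and 20% Enterobacteriaceae. Formula-fed samples will show roughly 20% Bifidobacterium, 40% Bacteroides and 20% Enterobacteriaceae. Other taxa will make up the remaining 10% and 20%, respectively. Allowing for shifts of several percentage points, the breastfed group should have about three times the bifidobacterial share and a quarter of the Bacteroides share, with little difference in Enterobacteriaceae.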